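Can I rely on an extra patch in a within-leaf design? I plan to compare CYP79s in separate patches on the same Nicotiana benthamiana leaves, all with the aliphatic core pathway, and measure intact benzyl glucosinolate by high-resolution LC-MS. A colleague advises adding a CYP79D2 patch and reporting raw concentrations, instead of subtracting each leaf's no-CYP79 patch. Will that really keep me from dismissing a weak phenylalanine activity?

Yes, it prevents that false negative, though proving the activity may take a direct assay. The trace of benzyl glucosinolate made without a CYP79 becomes undetectable with CYP79D2, which doesn't use phenylalanine. Your candidate could likewise remove the trace while making its own, and pairing patches won't stop subtraction from erasing that product.

Match downstream strains and doses across patches, and get detection limits well below the trace. Name the pathway and show unsubtracted concentrations beside both controls. Call a significant excess over the no-CYP79 patch an increase, and mark a tie as unresolved.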